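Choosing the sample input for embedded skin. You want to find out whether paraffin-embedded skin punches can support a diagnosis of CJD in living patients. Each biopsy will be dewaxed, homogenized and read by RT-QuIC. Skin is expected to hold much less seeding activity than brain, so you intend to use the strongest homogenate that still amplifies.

Exclude carry-over first, then let controls set the input. Deface every block with an unused blade, sample with a second, and recut doubtful biopsies that way. Amplification alone cannot justify heavy loading: with embedded human brain, one assay at least gives signals from some negatives at 10⁻² to 10⁻³ tissue. Find out whether skin does too by titrating known positives and dozens of matched negative biopsies. Consider 10⁻⁴ first, remembering that dilution can lose weak cases. Adopt the dilution that best separates the groups, going stronger only where the controls support it.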